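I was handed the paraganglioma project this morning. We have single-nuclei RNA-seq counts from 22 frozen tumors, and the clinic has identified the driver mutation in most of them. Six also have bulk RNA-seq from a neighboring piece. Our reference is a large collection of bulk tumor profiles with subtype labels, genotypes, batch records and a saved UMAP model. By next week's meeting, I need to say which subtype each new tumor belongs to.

I need one profile per tumor. Summing everything is tempting, since the reference is whole tissue. But that would not reliably recreate bulk RNA, because pieces differ, nuclei are recovered unevenly, and cell types hold different amounts of RNA. Normal nuclei could drag a tumor toward references with similar stroma. So my main decision is to build the primary profile from neoplastic nuclei only.

1. I will identify those nuclei by markers and inferred copy-number changes, excluding stromal, immune and adjacent normal cells. Diploid sustentacular cells go too.
2. I will sum their raw counts per tumor and note the neoplastic fraction, keeping an all-nuclei sum for comparison. I won't integrate by patient, which can erase genotype differences.
3. I will quantile-normalize each set to the reference's log-scale distribution.
4. I will fit each reference gene against batch and genotype, giving zero weight to samples of unknown genotype or mostly normal tissue. Across my genotyped tumors, each gene's offset is mean(observed − reference expectation for that genotype). I will subtract it from every profile in that set.
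5. I will keep the reference's clustering genes, imputing missing ones from the mean of about 15 nearest bulk samples by cosine distance.
6. I will center genes as the reference did, project into the saved UMAP, and take labels from neighbors. A cluster defined by adjacent normal tissue counts as contamination.

If the two profiles disagree, I will favor the neoplastic call and see which normal cells were abundant. Where neoplastic nuclei are scarce, I will resample them and leave unstable calls unassigned.

Other labs have had mixed results, so I must check which profile lands closer to its partner in my six bulk pairs. I will also check subtype markers and centroid correlations. Genotype agreement is weaker evidence, since genotype informed my correction.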